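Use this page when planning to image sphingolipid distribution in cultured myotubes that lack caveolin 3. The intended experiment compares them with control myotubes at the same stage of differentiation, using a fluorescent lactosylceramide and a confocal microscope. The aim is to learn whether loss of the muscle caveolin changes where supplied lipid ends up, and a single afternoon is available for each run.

An image taken minutes after labeling shows where a lipid goes first, which need not be where it collects. In some immortalized mouse fibroblasts lacking caveolin 1, added glycosphingolipid looks normal at 15 minutes but gathers in late endosomes or lysosomes after hours. Labs have had mixed results even there, and whether caveolin 3 loss does this in muscle must be tested.

1. Start a pilot by giving both cultures 5 µM albumin-complexed BODIPY-lactosylceramide for 3 hours at 37 °C. Wash and chase for 1 hour at that temperature, so that slow differences have time to emerge.
2. Set aside dishes for binding on ice and a 15-minute pulse. They reveal grossly unequal labeling and early differences.
3. Image live with 20 nM LysoTracker Deep Red, which marks acidic compartments.
4. Measure the share of each myotube's BODIPY signal that overlaps LysoTracker. Hide the genotypes to avoid biased scoring.
5. Keep this schedule for the full study if the deficient myotubes show greater overlap only after long loading. Otherwise, proceed without assuming a late sorting defect.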